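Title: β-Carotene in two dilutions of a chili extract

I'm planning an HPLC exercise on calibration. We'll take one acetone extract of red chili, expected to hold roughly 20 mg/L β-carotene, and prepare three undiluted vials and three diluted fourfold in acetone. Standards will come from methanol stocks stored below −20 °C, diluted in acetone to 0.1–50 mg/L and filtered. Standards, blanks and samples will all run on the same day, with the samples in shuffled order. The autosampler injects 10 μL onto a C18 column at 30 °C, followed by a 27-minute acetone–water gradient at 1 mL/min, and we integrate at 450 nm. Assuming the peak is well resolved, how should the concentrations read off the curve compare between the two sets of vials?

Our detector responds to anything absorbing at 450 nm, which in chili includes many xanthophylls and their esters. With the peak resolved, those don't contribute, and without β-carotene we would see baseline there. We inject roughly 200 ng or 50 ng in the same solvent, which should be comfortably within the linear range.

Could degraded standards or drift mislead us? Everything runs on one day in shuffled order, so changes between sessions never enter. A weakened stock would inflate both readings by the same factor, leaving their ratio intact.

The methanol stock deserves a look, because β-carotene dissolves poorly in methanol, especially when cold, and may fall well short of the strength our 50 mg/L standard needs. That could substantially inflate the absolute values, but it also cancels if we make the series from one fully dissolved acetone intermediate. We can establish that solution's true concentration by absorbance.

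So the undiluted vials should read about four times the diluted ones, roughly 20 and 5 mg/L if the standards and our estimate are accurate. Multiplying the diluted results by four should bring the sets into agreement within a few percent.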